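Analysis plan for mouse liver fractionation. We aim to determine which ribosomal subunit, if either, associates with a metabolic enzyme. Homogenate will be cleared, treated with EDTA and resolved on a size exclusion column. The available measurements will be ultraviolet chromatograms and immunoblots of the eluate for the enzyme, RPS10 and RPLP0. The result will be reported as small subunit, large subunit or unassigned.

Subunit positions will be defined by 18S and 28S rRNA together with absorbance. Antibodies alone could misplace them: in EDTA-treated HeLa lysate, RPS10 elutes late and is undetectable in the 40S peak, while RPLP0 divides between the 60S and a pool without 28S rRNA. This is not established for liver, so both markers will be tested here.

Each homogenate will supply an untreated run and a treated run, with EDTA replacing magnesium in the latter's running buffer. Loss of polysome and 80S peaks will confirm dissociation. All fractions, including the late ones, will be extracted for RNA and protein. Positions will be determined afresh for each run, because dissociated subunits elute slightly earlier than native ones.

Blots will cover the full elution and the input. Intact rRNA and full-length protein will be required before a shift is interpreted as release. A marker will be accepted only if it follows its rRNA.

Co-elution of the enzyme with one rRNA will be reported as consistent with binding that subunit. Late elution will be reported as unassigned, without excluding binding.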